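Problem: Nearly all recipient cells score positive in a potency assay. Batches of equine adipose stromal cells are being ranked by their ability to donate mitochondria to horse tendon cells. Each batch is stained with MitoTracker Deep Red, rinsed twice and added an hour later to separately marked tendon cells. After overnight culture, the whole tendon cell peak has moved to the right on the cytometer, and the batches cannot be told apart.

Staining and mixing on the same day is common, but rinses mainly remove dye from outside the cells. Donors go on shedding dye, which labels the mitochondria of every tendon cell and can conceal differences between batches.

To fix this, give the donors a full day to shed it. Label attached cells with 100 nM dye for 20 minutes at 37°C, rinse with PBS and give five washes in growth medium. **Then culture them without dye for 24 hours, or at least overnight, timing all batches identically.** Discard that medium, rinse, detach, and wash the pellet twice before mixing.

To verify the fix, put rested donors in a 0.4 µm insert over tendon cells for the entire assay. Subtract the percentage positive with unstained donors from the percentage positive here. The difference should approach zero and the median should stay put. Do this in each run, because the interval comes from limited microscopy work and cytometers may detect fainter leakage. If background persists, try a longer rest, provided the donors remain bright.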